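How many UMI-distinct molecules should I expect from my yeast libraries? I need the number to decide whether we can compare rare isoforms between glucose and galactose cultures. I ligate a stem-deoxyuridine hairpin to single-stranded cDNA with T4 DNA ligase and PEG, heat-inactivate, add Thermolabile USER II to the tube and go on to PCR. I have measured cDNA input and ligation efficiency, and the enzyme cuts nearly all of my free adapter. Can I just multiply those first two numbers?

That would overestimate usable template about tenfold. Although free adapter cuts well, most ligated hairpins stay closed in the heated ligation mixture and amplify poorly.

Column-purify first, then digest the 16 µL water eluate with 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL) at 37°C for 15 minutes. Purify again. Your ceiling is then cDNA × ligation efficiency × first recovery × cleaved fraction × second recovery, or roughly 70% of ligated molecules. That estimate rests on model oligos, so verify cleavage and recovery with a ligated mimic.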